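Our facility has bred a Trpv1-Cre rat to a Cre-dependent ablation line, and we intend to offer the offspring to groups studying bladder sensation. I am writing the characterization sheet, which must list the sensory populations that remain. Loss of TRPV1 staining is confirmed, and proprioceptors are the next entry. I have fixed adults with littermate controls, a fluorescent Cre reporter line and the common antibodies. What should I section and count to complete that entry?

Most people would begin with parvalbumin counts in lumbar ganglia and spindles in one leg muscle. Those could pass a rat with a substantial trunk deficit. In mice, embryonic Trpv1 expression lets this driver recombine in proprioceptors serving the back. Back-type cells are about 10% of proprioceptors at L3-L4 but about 60% at mid-thoracic levels, so losing half lowers the respective counts by roughly 5% and 30%. That mapping comes from young mice, and you will have to establish whether your rat line follows it.

1. Cross the driver to your reporter and measure the labeled fraction of proprioceptors at thoracic and lumbar levels. This estimates how many are at risk. Adult TRPV1 staining cannot show past expression.
2. Dissect T6-T9 and L3-L4 ganglia from ablated rats and littermates, keeping the levels apart. Count parvalbumin neurons per ganglion, adding Runx3 to help exclude skin mechanoreceptors.
3. Label erector spinae and one hindlimb muscle for VGLUT1 and neurofilament. Record absolute numbers of innervated spindles and tendon organs in matched regions, because a percentage overlooks spindles that never developed.
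4. Label thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on motor neuron somata and proximal dendrites, separating the median column, which drives the back, from the lateral column, which drives the limbs. Lumbar sections let you compare the two directly.
5. If the answer is unclear, pair parvalbumin with in situ probes for Tox (back), C1ql2 (abdomen) or Gabrg1 plus Efna5 (limb). These markers come from embryonic and newborn mice, so try them on normal adult rats first.

The trunk samples in steps 2 to 4 matter most. Selective loss would appear as fewer thoracic neurons, back endings and median column boutons alongside preserved limb measures. Give back and limb proprioceptors separate entries on your sheet.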